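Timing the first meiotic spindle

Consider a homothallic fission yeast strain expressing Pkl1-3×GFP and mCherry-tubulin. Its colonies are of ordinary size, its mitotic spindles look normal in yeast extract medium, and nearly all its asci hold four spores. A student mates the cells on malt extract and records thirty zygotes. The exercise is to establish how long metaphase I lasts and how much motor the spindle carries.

These checks cannot certify meiosis I, because faulty spindles often finish dividing. Expect this fusion to act there as a weak pkl1 mutant, with an extended metaphase, a short metaphase spindle and almost universal anaphase protrusions.

Record tagged and untagged cells every minute in meiosis I and in mitosis on both rich and mating media, which separates division type from medium. Split the traces into assembly, plateau and elongation, comparing dynamics and scoring protrusions in each. Take metaphase timing from untagged zygotes. Quantify motor per tubulin at the end of assembly, once that phase proves unaffected.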